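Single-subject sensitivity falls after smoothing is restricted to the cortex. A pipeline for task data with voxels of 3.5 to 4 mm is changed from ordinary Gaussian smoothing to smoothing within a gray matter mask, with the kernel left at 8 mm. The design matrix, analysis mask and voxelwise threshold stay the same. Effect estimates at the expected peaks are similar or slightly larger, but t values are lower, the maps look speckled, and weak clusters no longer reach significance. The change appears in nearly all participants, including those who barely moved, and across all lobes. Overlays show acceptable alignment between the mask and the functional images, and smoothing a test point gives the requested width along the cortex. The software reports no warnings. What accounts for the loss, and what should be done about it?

The likeliest explanation is that the same nominal kernel now averages far fewer voxels. At 3.5 to 4 mm, cortex is about one voxel thick, so the kernel covers a sheet instead of a ball. Its width along the cortex is correct, but it removes less noise. Peak effects hold up because they are less diluted, while standard errors rise and t values fall.

A ragged mask can add to this by leaving voxels with few connected neighbors. Also, voxels inside the analysis mask but outside the gray matter mask may be passing through unsmoothed.

I would proceed as follows:

1. Compare residual standard deviation maps from both pipelines in a few participants. A broad increase across cortex supports reduced averaging, isolated hot spots suggest mask gaps, and a noisy rim suggests unsmoothed voxels.
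2. Pass unit-variance white noise through both smoothers and compare the output variance, which a test point's width does not tell you. One over that variance is the effective number of voxels averaged. For independent noise, an ideal sheet leaves a standard deviation roughly 1.8 times as high at these settings, though the real penalty should be smaller because fMRI noise is spatially correlated.
3. Repair any gaps with a more inclusive mask, such as gray matter probability above 0.2, checking that it does not bridge sulci. Exclude any remaining unsmoothed voxels from both analyses.
4. Try constrained widths of 10, 12 and 14 mm, and take the smallest that brings residual noise close to the Gaussian result. Choose on noise or independent data, rather than on which clusters become significant, and accept that wider kernels dilute small activations.
5. Recalculate any cluster correction, preferably by permutation, since the smoothness has changed. Don't loosen the voxelwise threshold to recover clusters.

If detecting weak activation in individuals is the priority, returning to 8 mm Gaussian smoothing is reasonable, as is testing predefined regions. Constrained smoothing probably pays off mainly when leakage across sulci matters and voxels are nearer 2 mm or smaller. Before crediting the mask with better localization, compare it with no smoothing and with a narrower Gaussian that leaves the same noise in gray matter, since smoothing less also sharpens maps.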